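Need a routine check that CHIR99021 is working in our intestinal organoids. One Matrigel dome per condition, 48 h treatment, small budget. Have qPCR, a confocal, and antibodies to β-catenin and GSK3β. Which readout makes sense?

Use qPCR for Axin2. It is a direct Wnt target, so it shows that the pathway has responded, and one well-filled dome usually gives enough RNA.

- Compare your working dose, typically 3 µM, with matched DMSO, using domes from the same split and the same batch of medium.
- At 48 h, remove the medium and lyse the dome directly in 500 µl to 1 ml of TRIzol or similar. Add glycogen when precipitating so that you can see the pellet.
- Reverse transcribe equal amounts of RNA, around 200 to 500 ng, and run technical triplicates with intron-spanning primers and a no-template control.
- Normalise to two reference genes, such as Hprt and Tbp. Lgr5 or Ascl2 makes a useful second target.

Expect a clear rise, often severalfold. One dome per condition is fine for a routine check, but repeat it over three passages at first to learn your normal range.

The main catch is the medium. Wnt3a or Wnt surrogate plus R-spondin can leave Axin2 so high that CHIR adds little. If you use either Wnt source, omit it from both test domes. If the response is still flat, try a fresh aliquot at 3 and 6 µM. Keeping the 10 mM DMSO stock in single-use aliquots at −20 °C helps avoid that problem.

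Take a brightfield picture before lysing, too. Budding mouse small intestinal organoids often become rounder and more cystic with CHIR, which is free supporting evidence, though less helpful in human cultures that are already cystic.

I'd save β-catenin confocal imaging for when you need to know which cells respond, since the bright junctional signal makes nuclear changes hard to score. Skip the GSK3β antibody. CHIR blocks the kinase's activity, and although the amount of protein can also fall in some cells, that isn't dependable enough to tell you whether it worked.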